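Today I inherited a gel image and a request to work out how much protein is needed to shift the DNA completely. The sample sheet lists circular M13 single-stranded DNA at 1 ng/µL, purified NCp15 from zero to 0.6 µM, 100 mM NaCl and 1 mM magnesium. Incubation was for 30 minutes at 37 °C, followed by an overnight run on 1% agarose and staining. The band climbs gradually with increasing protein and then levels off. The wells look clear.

Before measuring anything, I need to settle where bound DNA should run. Dilute single-stranded circles in magnesium can move ahead of free DNA when mature NCp7 approaches saturation, because it collapses each coil into a small particle. The intermediate NCp9 can also give fast complexes at low ratios. With those proteins, looking only upwards would overlook binding.

The sheet says NCp15, however. This precursor coats the DNA and retards it, without the strong compaction that produces a fast band. A climbing band is what I should expect, so I can read this as a conventional shift.

First, I will locate the free circle in the zero-protein lane and note any linear contaminant, so that I follow the same species throughout.

Second, I will draw an intensity profile down each lane, subtract background and measure the distance from the well to the centre of the band.

Third, I will express retardation as R = 1 − d/d₀, where d is that distance and d₀ is the distance for free DNA. The whole band moves gradually because each circle carries many proteins, so position is the useful measurement.

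Fourth, I will plot R against protein concentration. The DNA supplies about 3 µM nucleotides, which lets me add the ratios. The top point, 0.6 µM, is one protein per five nucleotides.

Fifth, I will choose the lowest concentration at which R has reached its plateau and no signal remains at the free position. The gap to the preceding concentration shows how finely I can place that endpoint.

Finally, I will report it as the amount needed for a complete shift in this buffer, at this DNA concentration. Since I have only one gel, I will ask for an independent repeat with closer spacing around that value. The legend will describe progressive retardation as NCp15 coats the circles.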